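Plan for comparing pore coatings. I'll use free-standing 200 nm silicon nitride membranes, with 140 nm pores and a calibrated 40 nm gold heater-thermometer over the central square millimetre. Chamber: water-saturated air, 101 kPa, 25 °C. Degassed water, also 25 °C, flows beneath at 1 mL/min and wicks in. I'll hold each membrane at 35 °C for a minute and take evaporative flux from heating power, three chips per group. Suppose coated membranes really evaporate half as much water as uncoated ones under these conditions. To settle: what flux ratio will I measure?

If I ended up with the wrong ratio despite good calibration and agreement between chips, I would suspect the conversion of power to flux. The thermometer confirms 35 °C, but it cannot tell me where the heat goes. Losses would need to be well below the evaporative load, so I should estimate both.

At atmospheric pressure, vapour must diffuse away through air. Saturated vapour densities at 35 and 25 °C differ by about 17 g/m³. Treating the heater as a disc of radius 0.56 mm, four times radius times diffusivity times that difference gives roughly 1 µg/s, or 2.4 mW.

Meanwhile, only 200 nm of nitride separates the heater from water. The equivalent conduction calculation, using 0.6 W/m/K and 10 K, gives roughly 13 mW into still water. Flow could raise that to several tens of milliwatts. This loss dominates, and because it is nearly identical for every chip, the results will look reassuringly consistent.

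I would therefore measure a ratio of roughly 0.95 instead of 0.5. Even still water gives (13 + 1.2)/(13 + 2.4), or about 0.92. To recover the real ratio, I would subtract each chip's power with evaporation blocked, at identical temperature and flow, provided that baseline is stable to about 0.1 mW.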